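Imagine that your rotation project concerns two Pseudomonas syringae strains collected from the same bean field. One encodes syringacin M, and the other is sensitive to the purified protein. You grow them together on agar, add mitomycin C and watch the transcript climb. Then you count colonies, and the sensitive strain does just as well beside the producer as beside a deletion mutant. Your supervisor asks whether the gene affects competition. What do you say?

Say that you cannot tell yet. A protein has to get out before it can kill a neighbour, and this one probably hasn't. So grow your mixtures on paper discs for sixteen hours, then dry them for four at about 33% humidity. Most producers die, and bacteriocin escapes. Lay the unrinsed discs on fresh medium with calcium, and wait until hour forty-eight, because the difference develops as survivors multiply. Now compare sensitive counts between the dried producer and dried mutant mixtures. Fewer beside the producer is your evidence.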